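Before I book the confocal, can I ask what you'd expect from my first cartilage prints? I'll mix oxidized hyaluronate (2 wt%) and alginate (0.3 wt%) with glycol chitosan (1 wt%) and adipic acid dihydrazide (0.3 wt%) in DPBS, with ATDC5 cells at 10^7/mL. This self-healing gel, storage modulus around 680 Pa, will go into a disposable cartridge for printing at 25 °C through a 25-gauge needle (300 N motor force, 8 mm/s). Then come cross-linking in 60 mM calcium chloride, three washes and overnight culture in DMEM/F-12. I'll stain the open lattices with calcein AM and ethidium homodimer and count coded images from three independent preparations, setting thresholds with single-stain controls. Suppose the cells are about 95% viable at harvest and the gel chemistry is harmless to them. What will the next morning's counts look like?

Your cells start with about 5% dead, and mixing them into a viscous gel may add a few percent. Those left in the tube or cartridge reduce your yield, but shouldn't change the live fraction.

The needle is the obvious place to lose more, since shear can tear membranes. With a bore of roughly 0.25 mm and flow near your 8 mm/s print speed, the wall shear rate is roughly 250 per second, for a second or two. A soft gel with reversible cross-links yields and thins under that load, so I'd roughly estimate stresses of hundreds of pascals to a kilopascal or two, concentrated near the wall. Substantial killing generally needs several kilopascals or more. The 300 N describes the drive pushing the plunger and doesn't translate directly into shear on a cell. I'd expect only a small loss here.

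A brief bath in 60 mM calcium chloride is routine for encapsulated cells. The washes and overnight culture will remove a few surface cells, and completely fragmented cells may leave no nucleus to count, which would flatter viability slightly. Most dead nuclei remain trapped in the gel, though, and one night allows too little division to hide a major kill. The open lattice keeps diffusion distances short for nutrients and both dyes. Some ethidium may associate with the anionic polymers and add background, but bright nuclei should remain distinguishable with your single-stain thresholds.

You should see mostly rounded green cells throughout the filaments, with scattered red nuclei, perhaps slightly more near the strand edges. My rough expectation is 85 to 95% viable in all three preparations, at or a little below the harvest value. Go ahead and book the confocal.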